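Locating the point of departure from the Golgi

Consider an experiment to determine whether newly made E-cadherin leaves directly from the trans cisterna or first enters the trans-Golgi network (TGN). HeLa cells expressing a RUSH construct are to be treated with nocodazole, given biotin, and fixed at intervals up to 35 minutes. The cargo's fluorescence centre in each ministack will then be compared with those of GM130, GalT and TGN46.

The schedule should be lengthened before any route is assigned. Cargo in this system can dwell apparently motionless at the trans-Golgi and later arrive at the TGN. A series that ends during the plateau makes the last observed position look like the exit.

The reason for the plateau is uncertain. In cells without nocodazole, cargo can occupy both the first cis cisterna and the TGN 25–40 minutes after release, and similar pools in ministacks may average to an intermediate position. Alternatively, much cargo may depart from the trans cisterna, leaving a slower fraction to reach the TGN.

First, and most importantly, chase to 60 minutes at 37 °C. Assign GM130 a position of 0 and TGN46 a position of 1, and plot cargo and GalT on that scale.

Second, verify the behaviour locally, because it is not seen consistently across laboratories. Fix cells 25, 40, 60 and 90 minutes after release with cycloheximide. Record ER and Golgi intensity as well as position, since a late position describes only the molecules still present.

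Third, examine the route by immuno-electron microscopy at 25 and 40 minutes. Cut 50-nm cryosections and detect cargo with 10 nm gold and GM130 with 5 nm gold. Tally particles by cisterna and in the TGN, recognised by its morphology, over more than 15 stacks. The extra labour can reveal TGN pools hidden in a fluorescence peak, though it does not locate budding.

Interpret position and amount together. Substantial movement past GalT means that the longer chase should stay and bypass should not be inferred. Persistence at GalT after the ER and cis pools drain warrants testing trans-Golgi exit by immuno-electron microscopy under matched conditions. Where the ER never empties, or only a dim residue reaches TGN46, report that the route remains undetermined.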